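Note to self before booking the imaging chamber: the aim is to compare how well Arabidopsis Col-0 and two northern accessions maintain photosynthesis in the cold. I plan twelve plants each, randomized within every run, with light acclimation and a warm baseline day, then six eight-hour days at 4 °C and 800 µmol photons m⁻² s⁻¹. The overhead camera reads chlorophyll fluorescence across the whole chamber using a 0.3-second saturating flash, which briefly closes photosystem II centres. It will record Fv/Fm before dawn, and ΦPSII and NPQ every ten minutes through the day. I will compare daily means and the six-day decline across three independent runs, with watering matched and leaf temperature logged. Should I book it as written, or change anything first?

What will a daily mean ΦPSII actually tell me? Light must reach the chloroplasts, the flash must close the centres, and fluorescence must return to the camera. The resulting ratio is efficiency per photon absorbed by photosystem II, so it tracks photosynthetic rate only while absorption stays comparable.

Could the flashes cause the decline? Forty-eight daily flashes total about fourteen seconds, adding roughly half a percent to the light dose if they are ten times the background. But dose is only one route to harm. Each flash drives a burst of electrons into carriers that drain slowly at 4 °C, because carbon fixation is sluggish. That favours reactive oxygen formation just when cold also slows repair. Background light may offer some protection, but I cannot count on it through 288 flashes. An unrepaired loss of only 0.1% each time would compound to about a quarter.

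Would I notice? The damage would appear as falling ΦPSII and Fv/Fm, exactly what I expect from cold. The warm baseline would not reveal it, and every plant in all three runs would be exposed. Nor need it cancel between accessions, since they may tolerate flashes differently.

I cannot tell how large the effect would be, or what interval is safe. However, daily means and a six-day trend hardly need forty-eight readings a day, so I would be taking that risk for almost nothing.

I will book the chamber with daytime readings every sixty minutes, keeping the predawn Fv/Fm. In the first run, I will cover a few extra plants of each accession only during the daytime flashes, then compare their Fv/Fm daily and their ΦPSII once at the end. If the hourly plants fall behind them, I will lengthen the interval.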